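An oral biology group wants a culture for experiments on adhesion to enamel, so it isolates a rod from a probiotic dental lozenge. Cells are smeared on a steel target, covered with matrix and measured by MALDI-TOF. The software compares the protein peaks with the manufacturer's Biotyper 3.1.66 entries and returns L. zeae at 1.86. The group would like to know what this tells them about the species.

Test for L. rhamnosus first, using PCR that excludes L. zeae and L. casei, and confirm independently. The reasoning follows from how matches arise.

Close relatives share many peaks, and a smear captures those peaks imperfectly. Each reference is scored separately, and the highest score wins. Thirteen L. rhamnosus entries therefore cast no collective vote. If none closely resembles this commercial strain's spectrum, a relative can win weakly.

That mechanism is unproven, and the error's direction comes from limited experience: for probiotics measured this way, L. zeae at 1.7–2.0 usually proves to be L. rhamnosus.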